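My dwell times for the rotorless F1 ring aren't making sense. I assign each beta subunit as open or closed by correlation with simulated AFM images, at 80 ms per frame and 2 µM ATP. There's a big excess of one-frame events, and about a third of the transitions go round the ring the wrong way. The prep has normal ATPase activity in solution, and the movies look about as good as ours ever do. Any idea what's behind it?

Most likely, noise is flipping your assignments. When the open and closed scores are close, one misassigned frame splits a real dwell and can add both a forward and a backward step, explaining both symptoms.

Check whether the backward steps mostly belong to one-frame excursions with small score differences. Then run the same analysis on rings without nucleotide or with AMP-PNP, which should be essentially static. Any switching there estimates your false event rate.

To fix it, align the rings, hold the model orientation fixed and score each beta within a small mask, cross-checking against height, since open subunits stand taller. Fit the continuous scores with a hidden Markov model that allows both directions equally. More simply, require a score margin set from the control and two consecutive frames per state, then allow for that cutoff in the dwell fits.

If flips persist in frames with ragged outlines, the ring may be shifting between scan lines, which can make the wrong static template score best. Check by simulating a known state with small random shifts on each line and seeing whether your assignments flip.

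If the control is quiet, you may be missing steps, because two quick forward steps look like one backward step on a threefold ring. Try 0.5 to 1 µM ATP or 40 ms frames, either of which should reduce those reversals.

If the trouble is concentrated in particular rings or grows during recording, suspect tip or surface damage, which the solution assay would miss. Lower the force and keep only early frames from rings with all six subunits.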